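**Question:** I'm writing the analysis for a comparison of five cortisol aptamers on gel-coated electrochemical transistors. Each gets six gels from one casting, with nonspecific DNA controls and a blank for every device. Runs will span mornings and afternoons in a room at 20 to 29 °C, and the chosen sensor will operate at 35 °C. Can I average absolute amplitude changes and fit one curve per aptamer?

**Best answer:** Baseline differences between devices are the obvious worry, and your individual blanks cover those.

The harder problem is that all five face whatever conditions the room supplies. Candidates with different working ranges can look inactive simply through being tested outside them. Certain damaged DNA sites seem uncuttable by the enzyme APE1 until its buffer is changed.

Your equivalent of the buffer is temperature. An aptamer's transistor response can vanish or reverse with warming despite continued binding, probably because it refolds differently. Averaging could dilute a good response with silent runs, and absolute values would conceal a reversal.

Schedule by controlled gel temperature instead, using 21, 25, 35 and 37 °C, with at least three gels and a stable blank at each. Keep the signed response, R = ΔV − ΔV₀. Where it clearly exceeds the controls, fit R = Rmax·c/(KD + c), with c the free cortisol concentration, separately for each temperature. Take both ranking and polarity from 35 °C, checking that the sign holds nearby.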